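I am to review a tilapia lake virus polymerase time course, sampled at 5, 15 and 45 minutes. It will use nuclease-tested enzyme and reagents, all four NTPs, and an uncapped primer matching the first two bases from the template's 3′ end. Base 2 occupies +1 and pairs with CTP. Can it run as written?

Degradation is everyone's first worry with RNA, but the nuclease testing covers that.

What catches my eye is that the primer and a free nucleotide both have a use for one position. When two things want the same spot, the loosely held one tends to be pushed out. With this enzyme, that is probably why a primer with three matches works faintly in ATP and UTP but gives nothing once CTP is added.

That failure needs a badly seated primer, one reaching past +1 towards the base tucked into a separate pocket. Mine has two matches and stops opposite +1. Its overlap already suits the way the template is held, and this arrangement works with CTP present, however flimsy two base pairs look on paper. I'll approve the plan unchanged, with all four NTPs from the start and the three sampling times.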